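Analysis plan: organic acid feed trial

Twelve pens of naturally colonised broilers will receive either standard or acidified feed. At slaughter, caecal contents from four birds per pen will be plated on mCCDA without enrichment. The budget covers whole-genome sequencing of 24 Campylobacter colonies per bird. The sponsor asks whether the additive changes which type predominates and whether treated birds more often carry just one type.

Both endpoints will be assessed by deep porA amplicon sequencing of caecal contents, supported by whole-plate sweeps. Genomes will characterise the isolates only, because finer typing cannot reveal what was never picked. Picks often omit co-dominant types that grow on the same plate, and a type with roughly a fifth of the direct reads can supply them all. Thus 24 matching genomes will not be scored as dominance or single-type carriage.

1. Each sample will be mixed and split, with one portion frozen and one plated. After picking, all growth will be harvested, including confluent patches.
2. DNA will be extracted from the sweep and, with bead beating, from the frozen portion. Extracts will be diluted, initially tenfold, to relieve inhibition.
3. The porA short variable region will be amplified in triplicate with a high-fidelity polymerase and sequenced deeply, alongside blanks and a known mixture.
4. Exact variants will be inferred with length differences allowed. Chimeras, sequences with stop codons and variants with ten or fewer reads overall will be removed. Remaining rare variants will be flagged as possible errors or barcode cross-talk.
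5. Once rarefaction curves are seen to plateau, libraries will be subsampled to equal depth.
6. Direct and sweep proportions will be compared by Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). They can diverge substantially, so diets will be compared on direct reads, with pen as the experimental unit. Sweeps will show culturability.
7. For each unpicked type with direct frequency p, a tiny (1 − p)^24 will be reported as systematic disagreement.

Evidence for the picking bias covers few flocks and one medium, and its mechanism is unproven, so step 7 is our local check. No correction factor will be applied to colony counts. The report will note that reads may carry PCR bias and that one porA type can contain several strains.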